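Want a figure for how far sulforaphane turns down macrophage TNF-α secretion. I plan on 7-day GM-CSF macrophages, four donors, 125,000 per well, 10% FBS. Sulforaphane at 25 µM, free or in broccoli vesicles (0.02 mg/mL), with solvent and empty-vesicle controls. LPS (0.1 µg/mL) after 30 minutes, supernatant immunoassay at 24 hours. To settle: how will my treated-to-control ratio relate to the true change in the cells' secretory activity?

Let's start with what could run out, using rough numbers and assuming 200 µL per well. We have 5 nmol of sulforaphane against perhaps 1–2 nmol of cellular glutathione and a few nanomoles of serum thiol. Conjugation lowers the free dose, but it is reversible, and uptake takes minutes, so a 30-minute lead is reasonable. Vesicles may deliver more slowly, which is part of that formulation's effect.

Could we mistake cell loss for suppression? At 25 µM some toxicity is possible, so we set the clocks side by side. Most TNF-α emerges within roughly 2–8 hours of LPS, whereas death at this dose would probably be modest and later in mature macrophages. Even losing 20% of cells from the outset would only turn a true ratio of 0.25 into 0.20. A viability reading on the same wells will bound that.

Next, does the supernatant keep what was secreted? We expect roughly 1–10 ng per well, or 10¹⁰–10¹¹ trimers. A few thousand receptors per cell gives us under 10⁹ sites, so uptake should take a minor share even with turnover, and proportional decay largely cancels between arms. Those 5–50 ng/mL exceed most immunoassay ranges, but ordinary dilution keeps the controls from saturating.

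So we should expect the ratio to track the true change in cumulative secretion closely: 0.3 means about 70% less TNF-α released over 24 hours. We calculate it within each donor, comparing free drug with solvent and loaded vesicles with empty ones.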